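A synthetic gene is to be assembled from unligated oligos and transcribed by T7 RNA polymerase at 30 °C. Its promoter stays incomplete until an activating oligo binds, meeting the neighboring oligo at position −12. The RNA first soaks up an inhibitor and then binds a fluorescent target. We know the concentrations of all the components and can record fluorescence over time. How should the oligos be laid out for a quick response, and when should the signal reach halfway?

Begin with the RNA needed. If the free inhibitor concentration is I and the target concentration is T, fast one-to-one binding requires I + T/2 of RNA to reach half signal. Steady production at rate r, starting after a lag, supplies r × (t − lag) by time t. Equating the two gives:

Half-response time = lag + (I + T/2) / r.

Next ask what sets r. The activator leaves a nick in one strand. Both possible layouts have the same base pairs, so they look equivalent, and protecting the template seems sensible because the polymerase reads it. Yet at −12, a template nick behaves much like an intact promoter, while a non-template nick is markedly slower. Halving r doubles the time after the lag, and a roughly doubled response time is what you should plan for with a non-template nick. Weaker polymerase binding is a possible but unproven cause.

The fast layout follows from this.

1. Make one continuous non-template strand spanning an upstream docking arm, the whole promoter and the transcribed region.
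2. Make the template strand cover the transcribed region and the promoter through −12, where its 3′ end lies.
3. Have the activator supply the remaining template-strand promoter bases and pair stably with the arm.
4. Add at least one activator per gene.

Split the non-template strand only when you want a delay.

The evidence is indirect and limited, so the ranking is firmer than the ratio, and a template nick may still cost something. Check both layouts against intact and activator-free controls, using one transcript and one enzyme batch. Titrate DNA up to about 100 nM and polymerase over 1–4 U/µL, recording onset and half-response time.

Finally, the signal saturates once the RNA exceeds I + T, whatever the rate. An overnight reading can therefore hide the entire difference.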